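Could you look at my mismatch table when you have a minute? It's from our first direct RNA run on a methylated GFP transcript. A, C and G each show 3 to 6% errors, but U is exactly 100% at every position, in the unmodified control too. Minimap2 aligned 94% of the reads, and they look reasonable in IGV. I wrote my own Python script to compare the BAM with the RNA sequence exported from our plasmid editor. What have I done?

You are almost certainly comparing U in your reference with T in your reads. BAM files cannot store U, so every uridine is represented as T, even in direct RNA data. Your exported RNA sequence still contains U, and Python counts each correct call as a mismatch. Minimap2 treats the two letters as equivalent, which is why the alignment worked.

Normalize the reference when you load it, using ref = str(ref).upper().replace("U", "T"), and make sure any dictionaries or base lists in the script also use T. Then rerun the table. There is no need to realign or sequence again, and 3 to 6% at the other bases is plausible for direct RNA.

To confirm, print the reference letter and read counts at one U position in the control. You should see mostly T. After the fix, U errors should fall to roughly the range of the other bases, perhaps somewhat higher. If anything still looks odd, compare a few positions with IGV or samtools mpileup. Both mpileup and pysam's pileup filter low quality bases and cap depth by default, so set the minimum base quality to zero and raise the depth limit.

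When you compare methylated and control RNA, work position by position and count deletions separately, since a modification can cause errors at neighboring bases too.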